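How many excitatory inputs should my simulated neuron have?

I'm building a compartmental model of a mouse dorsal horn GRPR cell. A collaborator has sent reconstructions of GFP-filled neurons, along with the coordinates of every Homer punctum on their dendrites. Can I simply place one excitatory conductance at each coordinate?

Those coordinates come from someone marking spots where antibody staining is bright enough to see. On GRPR neurons, many synapses have almost undetectable Homer, although adjacent synapses stain strongly and Homer1 mRNA is undiminished. Your model would have too few inputs, and no correction factor is established.

Ask your collaborator to deliver Cre-dependent viral PSD95-tagRFP with the GFP fill, label sparsely, and reconstruct cells expressing both. Place conductances at the tagRFP puncta in spines and shafts. Since tagging can alter synapse numbers, check spine density against cells given GFP alone.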